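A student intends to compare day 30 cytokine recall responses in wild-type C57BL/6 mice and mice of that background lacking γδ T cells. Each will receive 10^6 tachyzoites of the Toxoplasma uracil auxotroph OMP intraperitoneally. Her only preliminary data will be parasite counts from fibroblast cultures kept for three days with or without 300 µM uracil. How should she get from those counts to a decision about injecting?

Start with N parasites, of which a fraction f are revertants or wild-type contaminants. Let g be the number of doublings that a growing parasite completes in three days.

With uracil, all can divide, giving about N × 2^g. Without it, only the fraction f can, giving about N(1 − f) + Nf × 2^g. Expansion in the unsupplemented culture therefore reveals uracil-independent parasites, while expansion in the supplemented one shows that the stock is alive.

Neither expression contains anything about the mouse, so host tolerance must be known separately. That gap matters in C57BL/6 Rag1−/− mice, where this inoculum multiplies while still uracil-dependent and kills in two to three weeks. For an unfamiliar pairing, one fills the gap with a pilot at the intended dose, followed beyond day 21 with wild-type controls and humane endpoints.

Here the missing cells are γδ T cells, and C57BL/6 mice without them survive this exact inoculation. Only stock quality remains to be established, and the cultures measure it. She should replace the stock if it grows unsupplemented, and inject the whole cohort if it grows only with uracil.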